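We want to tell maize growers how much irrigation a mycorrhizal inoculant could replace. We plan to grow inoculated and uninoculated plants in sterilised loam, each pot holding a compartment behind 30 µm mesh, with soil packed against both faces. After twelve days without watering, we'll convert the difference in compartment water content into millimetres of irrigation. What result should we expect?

Root intrusion is the usual fear, but maize roots won't pass openings that small. I'm more interested in the fact that your comparison runs across a divider that no grower's field contains. When apparatus obstructs the control, and the treatment gets around the obstruction, the treatment is credited with a gain that may exist only in the apparatus.

Drying loam can lose hydraulic contact with mesh, probably by shrinking away from it. Water is then stranded in the uninoculated compartments, while hyphae apparently bridge the break. So expect drier compartments with the inoculant, and possibly an irrigation saving made up of water that field maize would have drawn anyway.

Even well-packed mesh can act like a partial air gap, so measure its effect before quoting millimetres. Pack replicate fungus-free cores, 5 cm tall, at your pots' bulk density, and give half of them a horizontal mesh at mid-height. Saturate them, set tensiometers 1.25 cm above and below that level, and let the tops evaporate, logging potentials and weighing twice daily.

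At harvest, measure water content outside each compartment as well as inside. Convert the outside value to potential with a retention curve, treat it as the upper reading, and convert the corresponding lower readings into predicted water contents with and without mesh. Controls should match the first prediction. If inoculated compartments only match the second, restored flow is enough to explain your result. Only drying beyond that suggests extra water for growers.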